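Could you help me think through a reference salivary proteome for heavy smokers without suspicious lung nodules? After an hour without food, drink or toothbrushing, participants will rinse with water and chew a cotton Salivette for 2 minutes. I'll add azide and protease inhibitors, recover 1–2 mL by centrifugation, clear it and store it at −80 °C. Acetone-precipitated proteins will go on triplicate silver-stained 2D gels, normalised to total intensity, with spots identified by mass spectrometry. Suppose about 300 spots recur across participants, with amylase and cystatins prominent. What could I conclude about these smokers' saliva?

If this reference proved wrong despite tight triplicates and confident identifications, I would look upstream of the gels, at the swab. Every replicate shares it, and normalisation cannot restore what it removed.

Chewing increases the parotid contribution, favouring amylase and diluting proteins from other glands and the mucosa. Cotton also retains mucin-rich material and adsorbs proteins unevenly. It would take large losses to displace amylase and cystatins, so their prominence is credible. But a selective twofold loss would distort relative abundance or erase a faint spot, and effects of roughly that size are likely for some proteins. Protein shed by the cotton is a smaller worry, since mass spectrometry should distinguish it.

You could conclude that about 300 spots, representing fewer distinct proteins, recur in chewing-stimulated, cotton-recovered saliva from these smokers. You could not take their proportions as those of native whole saliva, treat missing proteins as absent, or attribute anything to smoking without matched nonsmokers. The map remains useful for comparison with patients sampled identically. To extend it, collect passive drool and chewing-stimulated saliva without cotton from a few participants, then pass half of each through a Salivette. That separates the effect of stimulation from retention by the swab.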